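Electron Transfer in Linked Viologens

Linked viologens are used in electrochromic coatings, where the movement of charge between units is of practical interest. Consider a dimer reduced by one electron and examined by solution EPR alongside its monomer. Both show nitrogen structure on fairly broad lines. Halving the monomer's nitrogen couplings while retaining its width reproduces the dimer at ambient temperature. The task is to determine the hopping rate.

Broad lines of this kind arise when many small proton splittings overlap. Electron hopping averages these splittings but, at finite rates, also broadens the lines. Because the effects can offset each other, the match is no proof of rapid exchange or insignificant protons, and simulations exchanging only nitrogen may fail.

Determine the proton couplings by ENDOR and include the largest isotropic values on each site. Refit the monomer with these nuclei to obtain its residual width at each temperature, then fix that width and fit the dimer's rate. Since evidence is sparse, compare results with and without protons.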